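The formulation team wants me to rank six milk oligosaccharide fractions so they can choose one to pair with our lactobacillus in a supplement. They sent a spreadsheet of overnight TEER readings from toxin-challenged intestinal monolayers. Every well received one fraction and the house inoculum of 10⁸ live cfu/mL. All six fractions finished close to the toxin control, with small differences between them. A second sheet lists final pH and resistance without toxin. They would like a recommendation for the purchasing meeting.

I can sort this column, but I doubt the order would mean anything. Everything was tested above 10⁷ cfu/mL, where cooperation between bacteria and oligosaccharides can drop out. A good fraction and a useless one could look identical. The second sheet won't break the tie, because overloaded monolayers can seem fine unchallenged, and a pH around 5 is compatible with protection.

So the ranking needs new plates. I'll start around 10⁵ and bracket it tenfold, from 10³ through 10⁸, using washed bacteria alone and with each fraction. Fractions alone get wells too, at a concentration giving under 10% protection. Toxin goes in after two hours.

I'll convert readings to R, final divided by starting TEER, and use 100 × (R_test − R_toxin)/(R_reference − R_toxin), with challenged 20% MRS wells as reference. Each fraction's score will be its greatest margin over the summed separate effects, reported with its inoculum and total protection.

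The evidence for 10⁵ is slim, and some pairings never work, so I'll retest the leaders independently. Purchasing should wait for that.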